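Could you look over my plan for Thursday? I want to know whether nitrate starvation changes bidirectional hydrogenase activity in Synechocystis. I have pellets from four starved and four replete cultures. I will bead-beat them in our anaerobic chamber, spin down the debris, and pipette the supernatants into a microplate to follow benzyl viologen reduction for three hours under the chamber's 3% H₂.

Add two steps after the spin: desalt, then add reduced glutathione. Straight supernatant can stall within about half an hour even in the chamber, whereas treated extract can reach roughly twice the rate and keep working for hours.

Equilibrate a 5 mL desalting column with 25 mL of anoxic 50 mM phosphate, pH 6.8, containing 10% glycerol. Load 0.5 mL of supernatant and elute in about 2.5 mL. Measure protein, then dilute to 0.5 mg/mL with fresh reduced glutathione at 2.5 mM final.

Mix one volume with ten of H₂-equilibrated buffer at 30°C, giving 1 mM viologen, and read at 545 nm for 200 minutes. Because lags distort initial slopes, report the first 30 minutes, the steepest 30 minutes, and minutes 120–150. Include thiol-only and hydrogenase-free blanks.

The evidence for this treatment is narrow, and preparations vary. Before Thursday, split one starved and one replete extract into untreated, desalted, and desalted-plus-glutathione portions to see how much each benefits.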